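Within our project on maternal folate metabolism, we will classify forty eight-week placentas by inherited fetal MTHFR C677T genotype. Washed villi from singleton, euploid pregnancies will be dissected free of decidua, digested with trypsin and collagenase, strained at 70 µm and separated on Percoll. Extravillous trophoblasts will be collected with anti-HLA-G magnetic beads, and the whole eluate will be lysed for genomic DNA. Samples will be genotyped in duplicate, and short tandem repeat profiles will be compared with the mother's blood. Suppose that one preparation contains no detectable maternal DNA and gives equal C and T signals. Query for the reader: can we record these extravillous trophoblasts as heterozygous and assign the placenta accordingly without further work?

Your beads collect whatever adheres to HLA-G-positive cells as well as the cells themselves, and lysing the whole eluate includes those passengers. Maternal leukocytes, residual decidual cells and free DNA could all pass a 70 µm strainer, and Percoll would not exclude them completely. But making a homozygous fetus look evenly heterozygous would take a very large maternal contribution. With a CT mother, nearly all the DNA would have to be hers, which your short tandem repeat comparison rules out. Any accompanying villous stromal cells or cytotrophoblasts share the fetal genotype.

The reagents bring material of their own. Trypsin and antibody preparations may contain traces of animal DNA, and collagenase may contain bacterial DNA, none of which a human repeat profile would reveal. Those traces would nevertheless have to amplify in your MTHFR assay and rival the DNA from the cells, which is implausible in a preparation yielding a usable fetal profile. Residual beads or Percoll could reduce amplification or fluorescence, but would hardly create a balanced second allele in both duplicates.

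Selecting extravillous trophoblasts also selects cells that can become polyploid as they differentiate. Copying the genome again adds copies of existing alleles, however, and does not supply a new base at position 677. Placental mosaicism is similarly unpersuasive, because a new mutation would need to hit that exact site and dominate the preparation. Even a balanced mixture of CC and TT clones arising through mitotic recombination would descend from a CT conceptus. A substantial contribution from an unrecognised fraternal twin should show up as extra repeat alleles.

Yes, record these extravillous trophoblasts as heterozygous and assign the placenta to the CT group without further work. Given balanced duplicate signals and no detectable maternal DNA, you can be highly confident that this is the inherited fetal genotype.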